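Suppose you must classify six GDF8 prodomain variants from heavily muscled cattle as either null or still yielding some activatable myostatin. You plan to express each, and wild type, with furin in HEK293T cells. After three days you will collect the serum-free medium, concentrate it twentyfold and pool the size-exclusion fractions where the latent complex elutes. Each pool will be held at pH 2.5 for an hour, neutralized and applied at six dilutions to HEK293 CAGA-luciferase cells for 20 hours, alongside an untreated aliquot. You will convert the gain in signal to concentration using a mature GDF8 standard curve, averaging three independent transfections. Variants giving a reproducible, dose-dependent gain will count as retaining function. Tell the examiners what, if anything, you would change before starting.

The plan treats any reproducible, dose-dependent gain as myostatin, so I need to ask whether a variant making none could still produce one.

CAGA-luciferase reports SMAD2/3 signalling from several ligands. The pools will contain concentrated HEK293T products of similar size to the latent complex, and acid is not a selective activator. Host latent TGF-beta is one possible passenger that it would switch on. Such material would look quiet before treatment, dilute smoothly afterwards and recur in all three transfections. The standard curve would then assign it a GDF8 concentration, and a null would be called functional.

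Reasoning takes me only as far as that possibility. Whether there is appreciable background here has to be learned by acid-treating a preparation that lacks GDF8.

I would tell the examiners that I am changing the criterion, so that a variant retains function only if its acid-released activity is reduced by a selective GDF8-neutralizing antibody. I would convert the readings with and without antibody to concentrations and report the difference. As one control, furin-only medium would go through the same concentration, column, acid and antibody steps. I am confident that this identifies myostatin far more reliably, although very weak variants may remain hard to call.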